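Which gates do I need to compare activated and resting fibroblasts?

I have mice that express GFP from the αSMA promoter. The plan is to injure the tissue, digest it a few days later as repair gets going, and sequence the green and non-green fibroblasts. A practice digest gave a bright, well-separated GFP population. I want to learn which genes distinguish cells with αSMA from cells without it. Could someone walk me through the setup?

Best answer: A well-separated green population tells you little about the cells left behind. While αSMA is switching on, the reporter can trail the protein by days. Four days after a heart infarct, roughly nine in ten green cells contain αSMA, yet you should expect GFP to miss about 80% of the cells that have it. Those land in your comparator and dilute the differences. Tighter gates cannot find them.

1. Run a pilot on your exact harvest day. Exclude immune, endothelial and mural cells, and co-stain the fibroblasts for GFP and intracellular αSMA. Set thresholds with identically processed injured nontransgenic tissue, uninjured fibroblasts and fluorescence-minus-one controls.

2. Measure sensitivity, s, the share of αSMA-positive cells showing GFP, and purity, v, the share of GFP-positive cells containing αSMA. Also record p, the αSMA-positive share of fibroblasts.

3. Calculate contamination of the negative gate as c = p(1 − s) / (1 − ps/v). Do this even with high sensitivity, because c rises with p.

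4. Sort live on GFP if s and v exceed 90% and c is below 10%. Otherwise, move to a later day that you have validated, accepting different biology. In infarcted heart, day 10 is a good candidate.

5. If you need the early day, sort on the protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors. Collect antibody-positive and antibody-negative cells, removing green cells from the latter. Test RNA quality and use fixation-compatible extraction and library preparation. If early cells must stay alive, report reporter-positive cells versus a mixed population.

6. Before sequencing, assay αSMA protein and Acta2 RNA in both fractions, especially the negative one. Rechecking GFP only tests the sorter.

The evidence is limited to one line in heart, and lag is the likely explanation rather than a proven one. The cutoffs and fixed-cell workflow are suggestions. Your pilot may show no lag at all.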